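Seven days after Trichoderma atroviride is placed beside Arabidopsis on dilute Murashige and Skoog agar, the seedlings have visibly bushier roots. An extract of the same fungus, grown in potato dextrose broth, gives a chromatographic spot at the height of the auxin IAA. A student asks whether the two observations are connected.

Secretion depends on medium, so a broth producer may release no detectable IAA in plant medium, even given tryptophan. Hence, culture it in both liquids, with and without 10 mM tryptophan, beside sterile controls.

Spot height reflects mobility, which different metabolites can share. Hence, also demand the standard's colour after staining, a stronger spot with the precursor tryptophan, and activation of the DR5::GUS auxin reporter by the extract.

If broth alone satisfies these conditions, detection works but the connection is unsupported. Amounts below detection, or induced by living roots, remain possible.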